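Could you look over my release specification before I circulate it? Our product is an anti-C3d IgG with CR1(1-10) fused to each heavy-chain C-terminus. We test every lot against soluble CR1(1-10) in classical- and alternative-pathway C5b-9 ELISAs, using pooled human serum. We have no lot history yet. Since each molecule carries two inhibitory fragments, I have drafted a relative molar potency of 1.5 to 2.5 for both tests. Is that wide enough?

That draft could reject good lots and release clipped ones. Intact fusions of this format should be about 6 to 12 times as potent as monomer in the alternative pathway, probably through bivalent binding to clustered C3b, but only about twice as potent in the classical pathway. For each, divide monomer IC50 by fusion IC50, using moles of intact protein on one plate. Start with limits of 4-15 for alternative and 1-3 for classical. These are judgments, so replace them using verified lots. An alternative ratio near two calls for a clipping check, even when classical passes.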